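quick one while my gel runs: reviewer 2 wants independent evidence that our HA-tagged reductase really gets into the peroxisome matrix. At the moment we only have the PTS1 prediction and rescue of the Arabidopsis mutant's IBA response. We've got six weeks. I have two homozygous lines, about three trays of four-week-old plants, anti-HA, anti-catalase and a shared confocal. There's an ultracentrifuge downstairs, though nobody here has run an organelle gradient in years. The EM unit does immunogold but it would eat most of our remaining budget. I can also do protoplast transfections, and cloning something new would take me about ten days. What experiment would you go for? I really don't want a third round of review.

I'd do a protease protection assay on a crude organelle pellet from your existing lines. It tests whether the protein is inside, which confocal colocalisation can't resolve, and needs no gradient.

Dark-treat plants overnight to reduce starch, then chop 5 to 10 g of leaves in cold buffer containing 0.4 M sucrose, without protease inhibitors. Filter, clear at 1,500 g for 10 minutes and pellet at 12,000 g for 20 minutes. Resuspend gently with a paintbrush and split into untreated, proteinase K, and proteinase K plus 1% Triton X-100. Titrate 10 to 200 µg/ml for 30 minutes on ice, stop with PMSF and TCA precipitate.

HA should survive alongside catalase and disappear with detergent. Run a loading series of untreated pellet first and expect to load more for HA than for catalase, since a tagged protein can be faint in peroxisomes even when it is imported. Catalase can resist digestion, so order anti-PEX14 as an exposed membrane control. Add a 0.1 M sodium carbonate extraction to show that the reductase is soluble. Aim for three preps per line, with a wild-type control.

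Since that pellet contains other organelles, start cloning N-terminal fluorescent fusions with and without the PTS1 today, and image them in protoplasts with a peroxisomal marker. Together, these experiments establish identity, signal dependence and matrix location.

Keep immunogold for if the peroxisomes prove too leaky or the reviewer explicitly demands it. Sending the editor this plan now may spare you that third round.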